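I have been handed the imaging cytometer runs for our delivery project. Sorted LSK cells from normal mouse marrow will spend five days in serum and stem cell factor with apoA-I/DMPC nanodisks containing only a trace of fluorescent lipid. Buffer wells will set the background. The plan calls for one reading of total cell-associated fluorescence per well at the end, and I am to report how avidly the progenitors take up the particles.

That reading depends on how many cells there are, and I cannot assume the disks leave that alone. Even without cargo, they can increase total cells and absolute LSK numbers. My first thought was that HDL should slow growth, but that idea comes largely from mutant or fat-fed mice and LDL-driven cultures. An unchanged β-catenin stain would not reassure me either, since this expansion can occur without detectable stabilization.

Extra divisions could inflate the well total, dilute each cell's label and change the population. I will therefore report fluorescence per cell within the LSK and non-LSK gates, and add a reading at two hours, before growth matters.

I also need buffer, unlabeled-disk and labeled-disk wells, with disk composition, dose, residual detergent and feeding matched. For each, I will record viable cells and multiply by the LSK fraction. Unlabeled divided by buffer gives the carrier effect on each count, and labeled divided by unlabeled checks the dye.

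The evidence is thin, so I will titrate disks across all five days and compare within independent sorts.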